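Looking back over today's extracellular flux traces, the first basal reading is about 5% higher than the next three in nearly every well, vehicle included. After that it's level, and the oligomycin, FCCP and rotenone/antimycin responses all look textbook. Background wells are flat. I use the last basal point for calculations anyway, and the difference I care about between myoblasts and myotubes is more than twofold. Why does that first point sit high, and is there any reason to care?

That first point is almost certainly the plate finishing its equilibration, and there is no reason to worry. Temperature and dissolved oxygen are still settling after loading, and the cells are adjusting to fresh medium and the first mixing cycles. A small offset that appears across the plate and disappears by the second reading is very common.

Your three level readings show that the cells reached a stable baseline before the first injection, and you already calculate from the last of them. The early point therefore never enters your results, and 5% could not explain a difference of more than twofold anyway.

Keep the data, leave the first point in the plotted traces, and state in the methods that basal respiration came from the final measurement before oligomycin. For the next run, the usual 45 to 60 minutes at 37 °C without CO2 and a quick transfer to the instrument will keep the effect small, but your protocol needs no change.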